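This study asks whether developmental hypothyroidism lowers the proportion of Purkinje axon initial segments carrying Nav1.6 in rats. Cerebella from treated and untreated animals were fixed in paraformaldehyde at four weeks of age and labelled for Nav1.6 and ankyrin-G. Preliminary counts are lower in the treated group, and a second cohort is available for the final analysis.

We will claim neither loss nor reduced levels before staining the second cohort using glyoxal fixation and an antibody optimised on controls. Paraformaldehyde or weak antibodies can hide Nav1.6 unequally between groups, creating deficits that better detection erases. Because ankyrin-G crowds the granule layer, segments will be identified by their surrounding Kv1.2-positive pinceaux, once these are confirmed in both groups. Each rat's outcome will be the percentage of identified segments positive for Nav1.6. The approach rests on limited mouse evidence, so we will first verify that nearly all control segments stain.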